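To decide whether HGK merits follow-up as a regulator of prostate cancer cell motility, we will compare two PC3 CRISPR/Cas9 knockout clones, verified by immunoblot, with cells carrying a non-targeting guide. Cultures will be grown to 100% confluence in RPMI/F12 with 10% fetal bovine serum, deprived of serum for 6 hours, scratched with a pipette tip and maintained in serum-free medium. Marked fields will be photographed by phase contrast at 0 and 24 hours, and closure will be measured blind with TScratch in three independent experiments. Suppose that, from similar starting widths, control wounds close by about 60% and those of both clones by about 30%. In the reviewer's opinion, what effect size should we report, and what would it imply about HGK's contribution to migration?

Closure reflects both movement and cell division, so slower proliferation of the knockouts deserves consideration. To explain this result, however, division would have to supply half of the control closure and virtually none in the knockouts. PC3 cells take roughly a day or more to double in serum, and these cultures are confluent, starved and kept serum-free. Residual division should be modest, and only the difference between lines matters, making it an unlikely source of a 30-point gap.

A clonal peculiarity is another possibility, but two verified knockouts with the same deficit make that considerably less likely. Similar starting widths also mean that percentage closure fairly represents distance covered.

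The effect should be reported as approximately 30% versus 60% closure at 24 hours, which is a 30 percentage point decrease or a 50% relative reduction. Each clone should be shown separately, with confidence intervals from the three experiments. This supports a substantial contribution of HGK to PC3 migration under serum-free conditions, with considerable movement persisting without it. HGK merits follow-up, for which re-expression rescue is a natural first step.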